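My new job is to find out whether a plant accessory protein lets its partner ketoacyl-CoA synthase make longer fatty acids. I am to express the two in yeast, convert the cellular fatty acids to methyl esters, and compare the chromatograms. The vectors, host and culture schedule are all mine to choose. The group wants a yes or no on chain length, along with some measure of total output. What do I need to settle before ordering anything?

The expression conditions come first, because they can decide my yes or no. Habit would have me induce from GAL1 in galactose for 48 hours. For maize ZmKCS5 or ZmKCS6 with GL2 or GL2-LIKE in INVSc1, that roughly doubles very long chain fatty acids without passing the native 28:0 limit. Those same pairs produce 30:0 when driven by GPD in glucose for 72 hours. Habit could hand me a convincing but false no. I can't say whether promoter, carbon source or time is responsible, so I'll copy the conditions whole.

Next is the host. An elongase mutant would give a cleaner baseline, but even with GPD the maize pairs fail to extend in haploids missing ELO3, or missing ELO2 and ELO3 and rescued by ZmKCS15. They may simply be short of precursors there. I want a wild-type diploid.

That makes my order of work as follows.

1. I'll clone both coding regions behind GPD on high-copy plasmids with different selectable markers.

2. I'll transform INVSc1 to get the pair, the synthase alone, the accessory protein alone and an empty-vector strain. Empty plasmids will fill the gaps so that all four share one medium.

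3. I'll grow independent transformants of each in selective glucose medium at 30°C for the full 72 hours.

4. I'll dry and weigh the pellets, add an internal standard and prepare the esters. One extra control pellet gets a trace of 30:0, which I must be able to detect before I trust any blank stretch of baseline.

5. I'll record total amount in one column and longest chain in another.

If only the pair makes a longer product, I'll answer yes and confirm it in BY4743. If it makes none and the spike is visible, I'll report no extension in this host under these conditions, and give the change in amount as a separate finding.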